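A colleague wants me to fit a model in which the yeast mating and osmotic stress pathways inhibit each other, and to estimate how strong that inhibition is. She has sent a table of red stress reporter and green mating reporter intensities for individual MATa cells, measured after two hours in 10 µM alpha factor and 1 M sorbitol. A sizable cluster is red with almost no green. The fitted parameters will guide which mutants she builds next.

Dead yeast stop making reporter and can give off red fluorescence, so a red-only point need not represent a signaling state. Sorbitol at 1 M with this much pheromone can kill about a third of cells in two hours. If I fit the table as it stands, the model could explain those deaths as strong inhibition and send her after the wrong mutants. I cannot just delete the red cluster, because that would assume the answer. We need new measurements first.

1. We will switch to KCl, where losses should be nearer one in twenty. We will mix log-phase culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor.
2. We will run untreated, pheromone-only, osmolyte-only, and combined samples, including her sorbitol condition to see what the original cluster contained.
3. We will stain aliquots with 0.01% methylene blue at the start, at two hours, and at the endpoint. The dead fraction is blue cells over total cells, counting several hundred per condition. If KCl losses are much higher than expected, the controls will tell us whether to reduce the pheromone or drop to 0.5 M salt.
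4. We will flag dead cells independently of both reporters, remove them, and report their share. An identically treated strain without reporters will show how much red signal is spurious.
5. We will sample over about three hours, since osmotic stress delays mating induction and I could otherwise fit a lag as lasting suppression.

Only then will I fit the model, using survivors alone. If living cells turn on both reporters, an exclusive switch is unsupported. I cannot apply a stock correction to her old table, because the rough death rates come mainly from one strain background and do not identify which of her cells died.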